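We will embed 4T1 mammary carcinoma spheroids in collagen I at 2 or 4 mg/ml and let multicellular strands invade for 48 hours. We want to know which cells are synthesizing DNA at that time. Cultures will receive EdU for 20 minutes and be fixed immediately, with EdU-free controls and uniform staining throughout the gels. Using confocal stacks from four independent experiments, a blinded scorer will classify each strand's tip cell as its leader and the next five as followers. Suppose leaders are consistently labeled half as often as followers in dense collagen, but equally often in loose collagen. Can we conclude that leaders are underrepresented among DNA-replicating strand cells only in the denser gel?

The claim concerns which cells are synthesizing DNA at 48 hours, and a 20-minute EdU pulse measures that almost directly. Each strand contributes one leader and five followers, so leaders make up one sixth of the scored cells. If followers are labeled with probability p and leaders with probability p/2, the leaders' share of labeled cells is 0.5/5.5, or one in eleven. With equal labeling, it stays at one in six. The supposed result therefore amounts to underrepresentation in dense collagen, provided that position and labeling are read correctly.

Position could mislead because leaders and followers exchange places. However, such exchanges generally take hours, and fixation immediately follows the short pulse, so few cells could incorporate EdU in one role and be scored in the other.

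Labeling could mislead if dense collagen restricted reagent access. EdU is far smaller than the pores of either gel, and tip cells are at least as exposed as their followers, so poor delivery would not selectively deprive leaders. Uniform staining and EdU-free controls address detection and background. Leaders and followers also lie at similar imaging depths, and blinding limits scoring bias.

The difference between gels could be illusory if it rested only on significance in one and nonsignificance in the other. Here, though, the ratio itself is consistently about one half in dense collagen and about one in loose collagen across four independent experiments. Since each ratio is calculated within a gel, a general effect of density on labeling cannot explain the contrast.

Finally, lower labeling could reflect a longer G1, a shorter S phase, or preferential arrival of nonreplicating cells at the tip. These are different explanations for the underrepresentation, and the claim holds under any of them.

There is little risk in the conclusion as stated. Among the front six cells of strands at 48 hours, leaders are underrepresented among those replicating DNA at 4 mg/ml, but not at 2 mg/ml.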